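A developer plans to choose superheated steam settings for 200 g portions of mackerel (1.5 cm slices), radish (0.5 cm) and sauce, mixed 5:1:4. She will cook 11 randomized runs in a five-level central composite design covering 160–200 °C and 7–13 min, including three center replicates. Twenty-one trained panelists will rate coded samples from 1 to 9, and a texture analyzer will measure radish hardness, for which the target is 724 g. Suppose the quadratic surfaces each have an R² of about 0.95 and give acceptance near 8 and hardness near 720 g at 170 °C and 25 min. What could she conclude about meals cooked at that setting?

If these meals turned out disappointing despite randomized runs, consistent center replicates and a good fit, I would look first at the step where a setting was read off the surfaces. The temperature of 170 °C is within the design, but 25 min is almost twice the longest cook of 13 min. An R² of 0.95 describes agreement with the 11 runs, and even a clean lack-of-fit test says nothing about times beyond them.

The gap is large enough to undermine the prediction. The design extends 3 min either side of its 10 min center, while the proposed setting is 15 min away, five times as far. Any error in the linear time term is therefore five times its size at the design's edge, and any error in the squared term is 25 times as large. A curvature error worth just 0.2 acceptance points at 13 min becomes 5 points at 25 min, over half the scale.

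The food is also unlikely to keep following the same curve. Much of a short cook goes into warming the portion, whereas the extra 12 min would be spent largely at full cooking temperature. Thin radish softens toward a plateau, mackerel loses moisture, and the sauce reduces and may scorch. A quadratic cannot level off, and may even predict that softened radish hardens again, passing through 720 g by accident.

She therefore cannot conclude that meals cooked at 170 °C for 25 min would score near 8 or meet the 724 g target. She should check that 25 min is not a transcription or decoding error, restrict the optimization to the tested region, and confirm the chosen setting with fresh batches. If longer cooking really interests her, she needs new runs bracketing 25 min, with both acceptance and hardness measured.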